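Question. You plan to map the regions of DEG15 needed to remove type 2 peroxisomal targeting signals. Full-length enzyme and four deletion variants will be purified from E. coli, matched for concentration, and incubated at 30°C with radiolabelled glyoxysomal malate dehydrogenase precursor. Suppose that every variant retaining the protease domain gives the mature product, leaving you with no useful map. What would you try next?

Model answer. All the variants are being judged on a single task. If a task is easy enough to be done without the specialised function, losing that function changes nothing in the readout.

Here the task is cutting the malate dehydrogenase junction, which is known to be unusually susceptible. An unrelated protease cuts it correctly, as does DEG15 acting as a general protease. Regions essential for specificity could therefore look dispensable, and even the full-length reference may lack native activity.

Since this cleavage in vitro does not demonstrate native processing, I would change substrates before making more deletions. Fresh full-length enzyme must first convert both thiolase and citrate synthase precursors to discrete mature products, absent from buffer-only and inactive-enzyme controls. Soluble bacterial enzyme may fail even with calcium and calmodulin. In that event I would express the variants, with their peroxisomal targeting signal intact, in a deg15 knockout plant alongside a full-length control. I would then immunoblot for processing of thiolase and malate dehydrogenase, and confirm that any inactive variant accumulates as protein.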